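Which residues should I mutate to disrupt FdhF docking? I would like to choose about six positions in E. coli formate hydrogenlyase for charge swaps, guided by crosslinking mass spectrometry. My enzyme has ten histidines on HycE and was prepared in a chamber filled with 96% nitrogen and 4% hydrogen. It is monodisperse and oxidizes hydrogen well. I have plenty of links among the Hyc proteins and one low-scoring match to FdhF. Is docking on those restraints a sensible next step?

Hold off on docking, because your sample probably contains almost no FdhF. Purifying under hydrogen protects hydrogenase activity but lets this subunit go, whereas purifying in air keeps some attached. Reduction of a metal site in HycF may weaken the binding, although that is unproven. Neither good activity nor a clean peak tells you FdhF is there, and changing the lysis method is unlikely to help.

1. Grow the cells fermentatively, then do everything from lysis through crosslinking in air. This is the change that matters most.
2. Sonicate or pressure-lyse 10–20 g in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. HEPES replaces the usual Tris, which quenches amine-reactive crosslinkers, so you will need to confirm retention in it.
3. Clear at 4,000g for 15 minutes, then collect membranes at 100,000g for one hour.
4. Extract for one hour with 0.5% LMNG, and keep 0.005% in subsequent buffers.
5. Load and wash nickel resin with 50 mM imidazole. Expect elution at about 70–300 mM.
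6. Gel-filter without imidazole. Keep the earlier of the two main species, since the later lacks HycC and HycD.
7. Pool fractions where the 80 kDa band accompanies the Hyc subunits, and identify it by mass spectrometry. FdhF will be substoichiometric, so measure the yield before spending more cells.
8. Crosslink, dock with the confident FdhF links, and choose charged residues at the modeled interfaces, which should involve HycB and HycF. Avoid cluster ligands, and purify mutants alongside wild type in air.

Your model will represent air-exposed enzyme. Expect around twentyfold less hydrogen uptake, and be wary of restraints near the damaged [NiFe] site or the membrane junction. The evidence is limited to a single laboratory, so check FdhF relative to HycE in your old and new samples.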